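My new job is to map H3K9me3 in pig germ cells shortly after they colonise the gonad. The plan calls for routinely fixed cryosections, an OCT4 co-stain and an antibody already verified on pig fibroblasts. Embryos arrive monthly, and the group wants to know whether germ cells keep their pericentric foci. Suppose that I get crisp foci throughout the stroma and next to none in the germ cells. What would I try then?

Anyone would ask whether the antibody recognises pig chromatin, but the fibroblast verification answers that.

My real difficulty is that all the reassurance would come from cells other than those giving the negative. A preparation can suit one kind of nucleus and fail another, leaving a pattern that passes for a developmental event.

I know that mouse germ cells at day 11.5 can seem stripped of H3K9me3 in routine sections while retaining it. The suggested explanation, altered epitope availability, is unconfirmed, so I cannot assume that pigs match. Still, I might be about to report a loss, or even a species difference, that my slides created.

My instinct would be to fix less or retrieve harder, but in mouse it is further fixation that helps. I'll therefore compare serial sections with and without 30 minutes of on-slide post-fixation at 37 °C, using 4% paraformaldehyde and the same microscope settings. Foci appearing only after treatment would implicate the preparation. Continued darkness would not settle things, since pig tissue may need other conditions. I'll use fresh gonads from the next delivery for drying-down nuclear spreads, and withhold any claim of loss unless those agree.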